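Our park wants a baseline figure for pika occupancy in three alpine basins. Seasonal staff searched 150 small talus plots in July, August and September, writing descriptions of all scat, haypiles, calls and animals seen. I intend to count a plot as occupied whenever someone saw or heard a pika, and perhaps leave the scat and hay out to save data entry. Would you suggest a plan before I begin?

Please enter all four signs. Hearing a pika does not guarantee that it was within a small plot, and omitting scat sacrifices both your likeliest detection and some of your firmest proof.

As you type, keep one binary value per sign and search, and add a certainty grade to each positive. A confident sighting is unambiguous. So is fresh scat held by mucus, often described as stacked or clustered. Loose fresh scat, hay alone and calls stay ambiguous. Plainly old material counts as zero.

Next, fit an occupancy model by MCMC in which each plot has one hidden state for the season. Sign s appears with probability p_s if the plot is occupied and f_s if it is empty. Allow no false detections for unambiguous records. That fixes their plots as occupied and gives the model a reference for estimating each sign's two rates.

Report occupancy alongside the per-search false detection probability, 1−∏(1−f_s). Estimate the rates locally, as they vary among regions. Finally, run posterior predictive checks and refit with stricter grading, since the baseline assumes every confirmation is correct.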